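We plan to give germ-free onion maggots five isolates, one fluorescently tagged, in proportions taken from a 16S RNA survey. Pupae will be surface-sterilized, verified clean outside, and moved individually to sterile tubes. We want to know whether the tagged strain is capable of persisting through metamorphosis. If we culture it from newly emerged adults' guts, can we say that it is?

Reviewers usually suspect reinfection from larval food, but your clean pupae in sterile tubes exclude that.

Your recipe does equate marker abundance with cell number, which overrepresents cells that are packed with the marker. RNA-based ratios can oversupply the dominant strain and even drop survival below germ-free levels, which is why DNA is the default for imitating a natural community. The evidence differs from lab to lab, so check that in your colony if you ever study host performance.

Here, though, you are asking only whether something is possible. Your ratios may well be skewed, and might cost you larvae, but they cannot put a live tagged bacterium into an adult unless it has come through the pupal stage.

So yes, keep the mixture as planned. Plate the adult guts, confirm the tag in the colonies, and, if it is there, report that the strain can persist through metamorphosis under these rearing conditions.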